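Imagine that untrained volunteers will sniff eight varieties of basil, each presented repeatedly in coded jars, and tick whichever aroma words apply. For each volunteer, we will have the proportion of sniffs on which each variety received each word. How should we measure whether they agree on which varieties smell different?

Let x(a,k) be one volunteer's proportion for variety a and word k. Switching words between two varieties might give the difference vector (−1,1,0,0) for one volunteer and (0,0,−1,1) for another. These are uncorrelated, although both mark a change. Subtracting word baselines alters neither, since baselines cancel in differences. Their lengths, however, match:

d(a,b) = √Σₖ(x(a,k) − x(b,k))².

Such mismatches hide agreement in electrically evoked touch, which is reason to check for them in smell. Compute each volunteer's distances, correlate the unique pairs across volunteers, and test word and distance correlations against shuffled variety labels. If distances beat both words and chance, report broad agreement on which varieties differ.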